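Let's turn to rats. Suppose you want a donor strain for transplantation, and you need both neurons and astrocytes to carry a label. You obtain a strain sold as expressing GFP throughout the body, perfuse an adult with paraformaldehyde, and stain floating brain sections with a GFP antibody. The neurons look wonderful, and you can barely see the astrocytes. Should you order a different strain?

Don't order yet. Those astrocytes may contain GFP that fixation has hidden from your antibody, and beautiful neurons cannot rule that out. Take neighboring sections and, before you block, give half of them 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine. Treat wild-type tissue likewise. Stain for GFP and S100β, and image everything identically. If heat turns more astrocytes green while wild-type stays dark, your stain was missing them, so keep heating. The evidence is slim and comes from mice, which is why you run both halves.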